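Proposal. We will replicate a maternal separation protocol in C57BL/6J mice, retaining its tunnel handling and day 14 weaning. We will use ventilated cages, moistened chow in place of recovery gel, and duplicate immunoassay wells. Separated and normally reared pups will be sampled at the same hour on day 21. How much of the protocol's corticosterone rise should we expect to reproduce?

Review. The daily hormone rhythm is the obvious concern, but sampling at one hour takes care of it.

I am more interested in the substitution of a complete food for one that may be incomplete. When an outcome depends on something running short, it may vanish once that thing is supplied. On water-filter carbon, sucrose grows fewer bacteria than broth in closed flasks, yet more in flowing columns, probably because the flow replaces scarce minerals.

If your source protocol feeds a deficient gel alone, it resembles the flask, and its effect will probably overstate yours. Low-protein, vitamin-free gels fed alone reduce weight and elevate corticosterone, possibly by malnourishing the pups. With moistened chow, both stay close to normal. You could easily mistake this for a failed replication.

Expect little or no rise, and apply no percentage discount. For a true replication, match the gel's formulation, amount, feeding window and access to chow, set humane endpoints for poor growth, and describe the stress as partly nutritional. Before fixing numbers, pilot each candidate diet against normally reared controls, using several litters per group.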